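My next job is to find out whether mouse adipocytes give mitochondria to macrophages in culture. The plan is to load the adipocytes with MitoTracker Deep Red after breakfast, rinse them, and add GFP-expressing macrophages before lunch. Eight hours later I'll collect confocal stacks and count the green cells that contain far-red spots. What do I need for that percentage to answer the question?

I need a far-red spot to mean an adipocyte mitochondrion. Freshly stained donors can pass dye passively to their neighbors, and a macrophage's own mitochondria could then light up and inflate my count. Finding the spot inside the cell won't distinguish the two.

I don't know how much this pair leaks, so I'll check first. I'll rest stained, washed adipocytes for either 1 or 24 hours, then let each batch condition fresh medium for the full eight hours. Macrophages will get the filtered media, alongside medium from unstained adipocytes, and I'll image them all at my assay settings.

Staining from only the 1-hour batch means I use the day's rest. Staining from the 24-hour batch sends me to less dye, a longer rest or a genetic label. If neither stains, my morning schedule may be fine.

Medium can't show dye crossing at cell contacts, so I'll confirm the main result with a mitochondrially targeted fluorescent protein. For now, I'll pencil in staining on Monday, 24 hours in dye-free medium, and another wash before adding macrophages on Tuesday.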